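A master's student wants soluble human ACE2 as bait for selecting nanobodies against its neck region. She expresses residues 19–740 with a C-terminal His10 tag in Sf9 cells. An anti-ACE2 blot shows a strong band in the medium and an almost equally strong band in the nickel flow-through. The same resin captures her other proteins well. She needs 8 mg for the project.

**Why would scaling up be wasteful?**

Secretion already works. ACE2 is a zinc carboxypeptidase that can digest its own C-terminal histidines in the flask, so extra culture mostly supplies protein that nickel cannot capture.

**What should she change?**

She should express the T371W variant in EDTA-free medium. Bait needs no activity, and filling the substrate pocket saves the tag while sparing the neck. One liter should provide roughly 10 mg.

**Could she chelate the zinc instead?**

Yes, 1 mM EDTA added at infection protects the tag, but she would need eight liters or more.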